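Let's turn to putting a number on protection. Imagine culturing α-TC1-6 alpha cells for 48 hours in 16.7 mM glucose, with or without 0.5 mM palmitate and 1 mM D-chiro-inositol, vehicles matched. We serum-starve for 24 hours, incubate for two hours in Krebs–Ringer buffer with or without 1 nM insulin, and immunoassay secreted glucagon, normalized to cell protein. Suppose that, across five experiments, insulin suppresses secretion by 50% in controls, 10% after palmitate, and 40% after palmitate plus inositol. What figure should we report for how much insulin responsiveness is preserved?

The inositol is present at 1 mM for two days, so we might ask whether it injures the cells and changes glucagon release for that reason. To mislead us, though, injury would have to mimic a restored response to insulin. Simple cell loss would not do that, because we normalize to protein and compare secretion with and without insulin within each treatment. Damaged cells would tend to leak glucagon regardless of insulin, which would shrink the percentage suppression, whereas we see it rise from 10% to 40%. Nor is much injury expected, since D-chiro-inositol is a naturally occurring, generally well-tolerated polyol, and 1 mM adds only about 0.3% to the osmolarity of the medium. Toxicity is therefore a poor explanation, and we can use the values as they stand.

Taking the control suppression of 50% as full responsiveness, cells given palmitate alone retain 10/50, or 20%, and cells given palmitate plus inositol retain 40/50, or 80%. We can also ask how much of the deficit was prevented. Palmitate costs 40 percentage points of suppression and inositol saves 30 of them, giving 75%. These figures answer different questions, so we should name the one we use and obtain its confidence interval from the five independent experiments.

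We report that **about 80% of control insulin responsiveness is preserved with D-chiro-inositol**, compared with 20% after palmitate alone.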